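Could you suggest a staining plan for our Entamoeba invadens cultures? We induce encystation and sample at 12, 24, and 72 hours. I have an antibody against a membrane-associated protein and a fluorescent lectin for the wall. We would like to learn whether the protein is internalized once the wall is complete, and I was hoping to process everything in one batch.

Split each age after fixation, because uniform staining can extract protein unevenly across ages. In mature Toxoplasma cysts, even 0.01% saponin left in the buffers can remove peripheral GRA5 and imitate internalization. Give one portion 0.01% saponin for 10 minutes, then use only detergent-free solutions. Since that pulse can leave young walls unlabeled, stain two more portions with 0.01% saponin or 0.2% Triton X-100 throughout. Suspect extraction if the peripheral signal survives only the pulse. Whether this carries over to Entamoeba is uncertain, so try your 12- and 72-hour samples first.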